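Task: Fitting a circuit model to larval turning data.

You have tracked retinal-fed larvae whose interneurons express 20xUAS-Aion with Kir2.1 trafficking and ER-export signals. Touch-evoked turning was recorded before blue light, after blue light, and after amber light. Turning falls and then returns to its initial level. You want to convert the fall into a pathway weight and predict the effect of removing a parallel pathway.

Check first: The fit treats the initial recording as an intact circuit. At 20xUAS, this construct can depress behavior before activation, making the fitted weight too small and giving the parallel pathway too much credit. Recovery does not rule this out, since larvae can return to an abnormal baseline.

Diagnosis: Compare retinal-fed larvae that have never received activating light with driver-only and effector-only controls. If they match, retain the line. Otherwise, shield them from room and tracker light that could open Aion, apply 595 nm light, and compare again.

Remedy: If the deficit persists, repeat the recordings with 5xUAS at the same landing site. Require normal initial turning, recovery, and adequate inhibition relative to GtACR1 or Kir2.1 under that driver. Fit the weight from these new data. Rescaling the old baseline to 100% merely conceals the error.

Limits: Although 5xUAS is the starting choice for Aion with these signals, it is established in only one neuron type. High expression is not always harmful, and KCR1 work should begin with validated 20xUAS lines.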